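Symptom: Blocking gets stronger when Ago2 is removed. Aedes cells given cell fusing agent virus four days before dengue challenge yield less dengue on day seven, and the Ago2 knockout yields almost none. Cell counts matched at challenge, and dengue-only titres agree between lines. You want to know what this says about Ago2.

Likely cause: Without RNAi, the first virus may be destroying the cells. Neither of your controls detects damage that develops after challenge in pre-infected wells.

Check: Carry both lines to day seven with only the first virus. Examine the monolayers and calculate MTT viability as 100 × infected / mock within each line.

Action: If knockout viability is lower, report probable cytopathic suppression. Do not conclude that Ago2 opposes exclusion, or even that it is unnecessary, since damage can cover for a lost mechanism. Interpret the genotype only once health is comparable.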